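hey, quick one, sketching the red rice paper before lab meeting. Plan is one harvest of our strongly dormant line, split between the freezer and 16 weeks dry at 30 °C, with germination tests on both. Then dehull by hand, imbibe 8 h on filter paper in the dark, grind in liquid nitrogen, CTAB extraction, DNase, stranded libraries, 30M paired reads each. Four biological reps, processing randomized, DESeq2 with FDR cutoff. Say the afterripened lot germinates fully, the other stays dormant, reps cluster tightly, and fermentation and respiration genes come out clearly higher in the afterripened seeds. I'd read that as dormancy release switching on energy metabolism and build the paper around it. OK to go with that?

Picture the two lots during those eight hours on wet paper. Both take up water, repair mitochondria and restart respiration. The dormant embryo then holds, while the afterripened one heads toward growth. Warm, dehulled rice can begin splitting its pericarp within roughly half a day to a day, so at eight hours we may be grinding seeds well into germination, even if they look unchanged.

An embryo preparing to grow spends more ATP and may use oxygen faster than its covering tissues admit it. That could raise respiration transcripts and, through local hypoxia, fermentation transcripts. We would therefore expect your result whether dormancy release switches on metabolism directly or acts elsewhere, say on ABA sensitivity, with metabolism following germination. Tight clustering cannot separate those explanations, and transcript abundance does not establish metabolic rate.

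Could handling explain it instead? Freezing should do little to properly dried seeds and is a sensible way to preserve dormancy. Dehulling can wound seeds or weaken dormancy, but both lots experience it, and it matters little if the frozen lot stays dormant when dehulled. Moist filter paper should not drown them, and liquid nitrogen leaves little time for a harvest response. Germination timing can be handled by careful wording, but is dormancy the only thing that changed before imbibition? One lot spent 16 weeks at 30 °C while the other was frozen. Warm, dry seeds accumulate oxidative damage to RNA, membranes and mitochondria, and cannot repair it until wetted. They could then ferment to cover an energy shortfall and raise respiratory transcripts to rebuild, while still germinating fully. Every afterripened replicate shares that history, so recovery from storage would cluster just as tightly as dormancy release.

I wouldn't build the paper on the switch yet. First compare RNA integrity in side-by-side extractions, where consistently lower afterripened values would flag a storage effect. Also sample both lots after about a week imbibed at 10 °C, too cold for germination. A signature confined to early imbibition would be consistent with recovery, though it wouldn't prove it. For lab meeting, present storage recovery and dormancy release as still confounded.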